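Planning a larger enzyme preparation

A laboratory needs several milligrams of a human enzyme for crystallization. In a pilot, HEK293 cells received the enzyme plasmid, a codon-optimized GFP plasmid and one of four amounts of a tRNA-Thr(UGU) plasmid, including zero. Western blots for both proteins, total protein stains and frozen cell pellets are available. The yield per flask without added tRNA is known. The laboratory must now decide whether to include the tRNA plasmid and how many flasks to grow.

Base the flask count on enzyme signal relative to total protein, and treat GFP as a second outcome. In HEK293 cells, extra tRNA-Thr(UGU) can raise codon-optimized GFP, even though nearly all its threonine codons end in C and are conventionally assigned to another tRNA. If the enzyme rose fourfold while GFP doubled, their ratio would show only a doubling, and you would grow twice the flasks you need.

1. Rank the cells' tRNAs by measured abundance, since gene copy number predicts scarcity poorly. Count every threonine codon in both genes as potentially responsive.
2. Vary only one tRNA at a time, because tRNA genes may compete for expression. Add a GFP titration without the enzyme, which could itself affect GFP, and an unrelated tRNA to test specificity.
3. Measure the enzyme band T and total protein L at each dose d. Calculate F = [T(d)/L(d)] / [T(0)/L(0)]. A stable endogenous protein checked against the stain can also serve as L.
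4. Repeat the calculation for GFP. It qualifies as a normalizer only if it stays flat across doses.
5. Average independent transfections, because loading does not correct for delivery. Measure plasmid uptake if you suspect that it varies with dose.
6. Measure both mRNAs against an endogenous reference and calculate protein per mRNA to interpret any gain. Polysome profiles can support an effect on translation.
7. Choose the lowest dose that gives nearly the maximum F. Provided total protein per flask is unchanged, flasks needed = required mass / (baseline yield per flask × F). Include the tRNA if the saving justifies the extra plasmid.

Confirm the yield in one full-sized flask before committing. Evidence for the GFP response covers one tRNA in one cell line, so repeat the reporter titration if you change either.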